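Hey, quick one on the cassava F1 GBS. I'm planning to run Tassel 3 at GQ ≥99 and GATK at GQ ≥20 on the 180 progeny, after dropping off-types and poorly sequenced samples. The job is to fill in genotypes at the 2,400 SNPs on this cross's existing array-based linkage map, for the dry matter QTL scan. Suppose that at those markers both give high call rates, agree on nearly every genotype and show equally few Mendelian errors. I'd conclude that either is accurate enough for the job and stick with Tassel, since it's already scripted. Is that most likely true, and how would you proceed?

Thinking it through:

Could both callers agree and still be wrong? Yes, since they share the same reads. If only one allele of a heterozygote gets sampled, both may call a homozygote. Would Mendelian checks catch that? Often they would not. In a cross of AB by AA, a false AA is perfectly legal.

So do these filters let shallow homozygotes through? The two GQ scales differ, so I can't compare 99 with 20 directly. In GATK, each clean read adds about three points of support for a homozygote over a heterozygote. GQ 20 therefore needs about seven reads. A balanced heterozygote shows just one allele in seven reads under 2% of the time, and less often at greater depth. Call rates remain high after that filter, and Tassel matches nearly every call. That makes widespread undercalling unlikely for either.

What could hide an allele even at good depth? A restriction site polymorphism could. Collapsed paralogs could also create false heterozygotes in cassava. But these SNPs already behaved well enough to be mapped in this cross, which lowers the paralog risk. Dropout should affect particular markers, and it would tend to distort their segregation or clash with their neighbors. With 2,400 markers and 180 progeny, nearby markers carry much the same information. A few bad ones should barely affect the scan.

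Could bad samples explain the result? Off-types and poorly sequenced plants are already removed, so I see little room for that.

I think your conclusion is very likely right for these markers and this job. I would keep Tassel at the planned threshold. When placing the calls on the existing map, I would do the usual check for excess tight double crossovers and drop the offending markers. Then I would run the dry matter scan.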